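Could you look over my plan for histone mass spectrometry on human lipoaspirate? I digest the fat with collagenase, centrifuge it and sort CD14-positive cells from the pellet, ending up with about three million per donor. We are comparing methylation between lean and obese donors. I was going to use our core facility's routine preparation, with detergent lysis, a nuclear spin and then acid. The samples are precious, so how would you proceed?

Isolate the nuclei first, just as your facility does. That step becomes costly with mature adipocytes, which are nearly all oil and give up their nuclei unreliably. For those, I would homogenize whole cells in 0.33 M sulfuric acid and skim afterwards. Your cells come from the pellet and are mainly macrophages and monocytes. The adipocytes floated away earlier, and you have ordinary cytoplasm that is worth removing.

Lyse for 10 minutes on ice in ten pellet volumes of the facility's nuclear buffer, containing 0.2% NP-40 and fresh inhibitors. Spin at 1,000 × g for 5 minutes, then wash twice without detergent, since it interferes with mass spectrometry.

Extract the nuclei in five volumes of 0.2 M sulfuric acid for 2 hours in the cold. Remove insoluble material at 16,000 × g for 10 minutes and bring the liquid to 25% trichloroacetic acid. After an hour on ice, spin again, wash with chilled acetone and dry. Check a little on a gel before submitting it.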